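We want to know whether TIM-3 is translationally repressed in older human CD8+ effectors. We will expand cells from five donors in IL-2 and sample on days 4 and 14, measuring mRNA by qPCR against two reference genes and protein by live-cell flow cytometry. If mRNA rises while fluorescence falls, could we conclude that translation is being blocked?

Notice that one assay breaks the sample open and the other leaves it sealed. A sealed sample conceals its contents, so the two can disagree through access alone. Worm researchers face this when a larva's cuticle is insufficiently digested: antibody stays out, and internal cells appear to lack proteins that they contain.

Your RNA extraction samples everything, but your antibody stops at the plasma membrane. You would undercount protein, and might invoke repression to explain a shortage that doesn't exist.

In these cultures, total TIM-3 can rise along with its mRNA while surface TIM-3 falls, because late cells hold much of it within. Measure surface and total together at both harvests. Stain two aliquots on ice, fix in 2% paraformaldehyde for 15 minutes, permeabilise and block, then stain one again with the same conjugate. Calculate each donor's background-corrected change for both, and confirm the total by immunoblotting whole-cell lysates. That total is the protein figure to set beside your mRNA.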